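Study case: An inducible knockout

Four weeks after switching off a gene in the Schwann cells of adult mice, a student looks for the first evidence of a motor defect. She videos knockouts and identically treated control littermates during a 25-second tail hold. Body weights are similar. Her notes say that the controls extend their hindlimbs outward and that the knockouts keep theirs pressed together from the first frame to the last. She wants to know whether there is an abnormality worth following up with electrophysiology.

**Question 1. The usual first move is to count the clasping animals in each group. Is that adequate here?**

Yes, it is. A brief hold is unreliable when it shows normal posture in mice that might be mildly affected, because their legs can remain apart for a minute or two and converge only gradually. Those animals need a continuous six-minute recording, with the angle between the hindlimbs measured at 1–2 and 4–5 minutes, before anyone calls the test negative. An early look at a new knockout could easily have been such a case. Here, however, the legs are together in the first frame, so there is no delayed sign to wait for.

**Question 2. How should she turn the videos into a result?**

She should first define a clasp, for example as both hindlimbs held in toward the abdomen while the mouse is neither twisting nor climbing. Next, she should give coded videos to an observer who does not know the groups, and have each mouse marked as clasping or not, with the time of onset. After revealing the groups, she should verify that the controls stayed spread, which argues against an effect of handling or of the induction treatment. She can then compare the two proportions with Fisher's exact test, taking the animal as the unit. Her report should give the numbers tested, their age, the time since induction and the 25-second duration. Hanging these mice for several minutes would increase their stress without improving detection.

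**Question 3. What may she conclude, and what comes next?**

If blind scoring agrees with her notes, the knockouts have a clear postural abnormality, and its immediate onset points toward severe impairment. She cannot yet call it peripheral neuropathy, because clasping also accompanies disorders of the central nervous system. She should go ahead with nerve conduction measurements and use the rotarod as an independent check of motor performance.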